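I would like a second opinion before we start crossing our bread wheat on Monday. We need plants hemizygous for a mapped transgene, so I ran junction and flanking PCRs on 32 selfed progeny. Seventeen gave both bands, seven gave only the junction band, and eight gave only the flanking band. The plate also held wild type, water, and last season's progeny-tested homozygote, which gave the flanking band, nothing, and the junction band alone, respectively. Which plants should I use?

Most people would simply pick the plants with both bands, and here that is correct.

That reading can fail in wheat when the flanking primers, left without an amplifiable target in a homozygote, copy a homeolog of the same size. Your confirmed homozygote tested exactly that possibility on the same plate and gave no flanking band. Its junction band also shows that its DNA could be amplified. You therefore have no need to sequence the products or change the primers.

Record the 17 two-band plants as hemizygous, the seven junction-only plants as homozygous, and the remaining eight as null segregants. Those counts sit comfortably with the 1:2:1 ratio expected after selfing.

For Monday, choose healthy plants from the 17 whose flowering matches that of the other parent. Expect about half of their offspring from a nontransgenic partner to inherit the insertion, and identify them with the junction PCR. Keep running the same three controls under the same conditions whenever you score zygosity in this line.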